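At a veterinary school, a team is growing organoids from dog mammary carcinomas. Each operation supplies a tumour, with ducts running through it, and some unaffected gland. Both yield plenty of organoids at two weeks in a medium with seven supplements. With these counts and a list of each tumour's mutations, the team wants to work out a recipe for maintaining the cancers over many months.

A digest contains tumour and normal epithelium. If these multiply by factors T and N per passage, the tumour-to-normal ratio changes by (T/N)^k after k passages. A twofold normal advantage thus becomes about thirtyfold in five passages, while the dish looks healthy.

Removing a supplement scales T by t and N by n, so it favours tumour only when t exceeds n. Tumour counts alone leave n unknown. Mutations establish neither number: human adult renal carcinomas generally need EGF even though VHL loss induces EGFR ligands.

Both must therefore be measured. Seed equal cell numbers from several tumours and unaffected glands in complete medium and in seven versions, each lacking one supplement. Divide two-week counts by each sample's complete-medium count to approximate t and n. Remove supplements with t near one, especially where n is low.

In human kidney, this logic keeps EGF and removes A83-01 and R-spondin1, but dog mammary tissue needs its own answer. Since separate cultures only approximate competition, follow morphology and tumour mutations through several passages with the omissions combined.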